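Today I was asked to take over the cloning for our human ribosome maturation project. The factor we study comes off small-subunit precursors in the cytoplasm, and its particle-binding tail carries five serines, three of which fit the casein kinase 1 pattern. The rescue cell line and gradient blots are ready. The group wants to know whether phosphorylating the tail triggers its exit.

I shouldn't let the five-alanine mutant decide this. Changing the whole cluster might weaken the tail's hold until it drops off unphosphorylated, and the cells would look fine. Changing just the three consensus serines might leave it stuck.

I'll clone that triple, its overlapping pairs and the full mutant together, run them beside wild type, and follow whichever stays on particles most. Evidence for this masking is slim, so if the full mutant looks healthier, I'll check whether salt strips it off more easily. Its looking normal won't rule out phosphorylation.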